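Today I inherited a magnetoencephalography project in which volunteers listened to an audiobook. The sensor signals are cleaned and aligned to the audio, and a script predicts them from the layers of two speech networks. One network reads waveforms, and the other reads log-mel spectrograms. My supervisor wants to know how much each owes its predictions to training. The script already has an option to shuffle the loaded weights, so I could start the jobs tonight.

The main decision is what counts as untrained. Shuffling keeps the typically large trained weights and can destroy information about the audio, whereas small, full-rank default matrices usually pass most of it on. Any such loss happens inside the network, so it matters for magnetic fields as well as spikes. Using that option alone, I could mistake a damaged control for a benefit of learning.

First, I will instantiate both architectures with their default initialization, using several seeds. Fixed preprocessing stays as it is. I must make sure the script loads neither checkpoint weights nor stored normalization statistics.

Second, I will fit the sensor signals directly from each network's own input, with the regression and lags I use for its layers.

Third, I will build a strong acoustic baseline, letting validation data choose among representations that include a cochleagram and a log-mel spectrogram. Uncompressed amplitudes would be too easy to beat.

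Fourth, I will check that early untrained layers score about the same as their input regression. If they are far lower, I will stop and look for saturated or silent units. The untrained waveform network may trail the best spectrogram without anything being wrong.

Fifth, I will report trained minus re-initialized scores next to the acoustic baseline. I expect a much smaller gain for the log-mel network, because the waveform network probably gets credit for learning something like a spectrogram.

Sixth, if I also run the shuffle option, I will write its gap as (trained − re-initialized) + (re-initialized − shuffled). Only the first bracket answers my supervisor. The second shows how much the choice of control matters.

The support for this comes from animal spiking data, with little direct testing of shuffling, and saturation is only a likely mechanism. I will measure the second bracket on our audiobook before saying anything about its size.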